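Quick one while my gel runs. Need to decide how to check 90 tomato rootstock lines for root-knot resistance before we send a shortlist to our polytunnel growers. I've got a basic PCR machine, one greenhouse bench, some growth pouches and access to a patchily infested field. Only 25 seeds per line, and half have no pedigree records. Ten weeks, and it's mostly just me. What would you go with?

I'd inoculate seedlings in small pots on the bench and score galls and egg masses. That detects resistance whatever its source, which matters with missing pedigrees. The patchy field would let susceptible lines escape.

- In weeks 1 to 3, sow eight seeds per line to get five plants in roughly 250 ml pots of sandy mix. Arrange five randomised blocks, with Moneymaker and a known Mi-1 variety as checks.
- At two to four true leaves, add about 2,000 eggs per plant, ideally of your growers' Meloidogyne species. You'll need about a million, so ask a nematology lab today.
- Hold the soil at 22 to 26°C, because Mi-1 fails above about 28°C. Warn your growers about that too.
- Six weeks later, wash the roots and score galling from 0 to 10, one block a day. Count egg masses only on the cleanest lines, and shortlist those with all five plants low, provided Moneymaker is heavily galled.

If the bench won't hold about 470 pots, or inoculum is short, run the Mi23 marker first and test only the carriers, accepting that you'll miss other resistance sources. Pouches save space and show egg masses nicely, but their daily watering suits a small set better than 90 lines.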